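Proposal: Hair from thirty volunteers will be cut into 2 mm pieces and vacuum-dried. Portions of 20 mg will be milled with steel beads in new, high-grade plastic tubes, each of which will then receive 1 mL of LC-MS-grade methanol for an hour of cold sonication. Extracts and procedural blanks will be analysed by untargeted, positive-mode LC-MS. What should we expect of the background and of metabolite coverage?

Review: Your tubes start new, but will be worn by the time they are filled. Mechanical damage makes plastic a richer source of extractable substances, however pure the liquid that touches it.

Expect the methanol to take up contaminants from the bead marks, giving crowded blanks and an inflated raw feature count. Some hair signals may be suppressed, so coverage after blank filtering could be poorer than the samples deserve. There is too little evidence to put a number on either effect.

A better grade of tube won't remove the problem, so please add a dry transfer between milling and extraction. Move the powder alone into a clean, tared tube, with no scraping or rinsing, and weigh it before the methanol goes in. Put the blanks through a mock transfer too. State that intensities will be divided by the transferred mass, which compensates for incomplete recovery.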